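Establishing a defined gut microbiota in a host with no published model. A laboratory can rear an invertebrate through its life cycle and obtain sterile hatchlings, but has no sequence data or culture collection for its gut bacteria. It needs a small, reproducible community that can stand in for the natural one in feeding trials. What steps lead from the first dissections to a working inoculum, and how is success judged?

The usual route is to survey the natural community, culture from the same animals, and find the smallest mixture that restores normal performance in sterile hatchlings.

1. Dissect surface-sterilised animals at the trial's life stage, ideally 10 to 20 from each of several cohorts. Split each homogenate between DNA extraction, culture and a glycerol stock.
2. Sequence 16S amplicons alongside diet samples and blanks, and measure load by qPCR. Default to DNA, because rRNA per cell varies, so RNA profiles can exaggerate the dominant taxon or favour another. Check persistence after transfer to sterile food, since some invertebrates carry only transient bacteria.
3. Compare sterile, conventional and homogenate-fed hatchlings. This identifies the traits that depend on microbes and exposes any damage from sterilisation.
4. Plate dilutions on tryptic soy, R2A and MRS agars at rearing temperature, adding anaerobic culture if the survey suggests it. Purify colonies, match their full-length 16S sequences to the survey, and store at −80 °C in 20% glycerol.
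5. Choose roughly five to ten strains for prevalence, abundance and likely function. Sequence their genomes to design strain-specific assays.
6. Grow strains separately, calibrate optical density against viable counts, wash and mix in proportion to their DNA abundances. These ratios may not suit every host, so test an equal mix too. Start around 10⁶ to 10⁸ cells per gram of diet, and plate each inoculum to confirm the dose.
7. Test the mixture against the three groups in step 3, then omit strains one at a time to find which are dispensable.

Success means that the members establish at near-natural loads without contaminants, and that survival, growth and development time fall within a preset margin of conventional animals. This should hold across at least three independent batches on the trial diet, with the rearing container as the replicate.

If homogenate restores performance but the mixture does not, look for missing anaerobes, fungi or rare members. If survival falls below the sterile group's, first try reducing the dominant strain, since useful strains can do harm in the wrong ratios. Frozen aliquots of one pooled homogenate can serve in the meantime. Once a mixture works, rebuild it from frozen stocks for every trial, because passaging lets its composition drift.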